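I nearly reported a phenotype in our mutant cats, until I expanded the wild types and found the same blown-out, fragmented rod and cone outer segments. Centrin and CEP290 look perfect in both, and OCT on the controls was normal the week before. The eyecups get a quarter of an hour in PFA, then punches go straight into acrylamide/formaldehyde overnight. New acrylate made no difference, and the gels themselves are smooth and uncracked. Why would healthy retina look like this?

My best bet is underfixation. Outer segments are stacks of lipid-rich membrane with little cytoskeleton, and 15 minutes of PFA barely stabilizes them. The acrylamide/formaldehyde step adds little support, because it is designed to anchor proteins while limiting crosslinking. SDS then strips the lipid, and expansion pulls apart what remains. Centrin and CEP290 sit on a sturdy microtubule scaffold, so they can look perfect throughout.

Fix the eyecup in 4% PFA for 3 hours, then 2% PFA for 24 hours, and only then punch. Anchor as usual and denature for the full 90 minutes at 95°C. In dog retina, this protects outer segments while still allowing roughly fourfold expansion and normal centrin and CEP290 localization, so one punch can serve for both cilia and outer segments.

Cats may differ, so first split one wild-type eye between this and your current fixation. Compare rhodopsin, cone arrestin and your weaker antibodies, and measure expansion in the tissue itself using cilium width. As a fallback, give a piece 4% PFA with 0.1% glutaraldehyde for 30 to 60 minutes at room temperature. Quench with fresh 0.1% sodium borohydride in PBS for about 10 minutes, then wash. Glutaraldehyde can reduce expansion and mask ciliary epitopes, so you may then need separate punches for cilia.

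The other candidates are osmotic and mechanical damage. Lightly fixed membranes can still swell, so check that the fixative and anchoring solution are made in 1x PBS, and avoid water rinses before gelation. Punching soft retina can also shear outer segments, particularly near the rim, so fix promptly, use a fresh punch and leave the RPE attached until fixation is complete.

To tell these apart, cryosection unexpanded tissue taken after PFA and after overnight anchoring, postfixing both thoroughly first, and stain with rhodopsin and PNA. Damage in the first points to dissection or the fixative, and damage only in the second implicates the anchoring soak. If both are intact, it happens during gelation, denaturation or expansion.

For now, the mutants could still have a real defect hidden beneath the artifact. Compare genotypes blind once the controls look normal, and put a piece of every eye into 2.5% glutaraldehyde with 2% PFA, so that you have EM to fall back on.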